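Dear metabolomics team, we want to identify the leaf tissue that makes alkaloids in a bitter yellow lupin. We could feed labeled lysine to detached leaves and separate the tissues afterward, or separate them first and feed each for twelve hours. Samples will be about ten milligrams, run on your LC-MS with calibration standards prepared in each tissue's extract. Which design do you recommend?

Differences in ion suppression between tissues are covered by your matched calibration.

What concerns us is keeping dissected material alive for half a day. This stops exchange between tissues, but may also change what each can make or retain.

In narrow-leafed lupin, peels in medium lose almost their whole alkaloid content within six hours. That loss is unexplained and may not extend to yellow lupin, but it could make you overlook a productive epidermis. Assaying unlabeled alkaloid in peels before and after incubation would tell you whether yours are affected.

We recommend your first design. Try 5 mM label through the cut petiole, and send at least three leaves' worth of samples for each of 0, 6, 10, 18 and 24 hours, peeled at harvest and frozen straight away. We will look for an early lead in labeled product and percent labeling, and measure labeled lysine to assess delivery. As rapid import remains possible, please also save fresh-frozen fractions for measuring biosynthetic gene expression.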